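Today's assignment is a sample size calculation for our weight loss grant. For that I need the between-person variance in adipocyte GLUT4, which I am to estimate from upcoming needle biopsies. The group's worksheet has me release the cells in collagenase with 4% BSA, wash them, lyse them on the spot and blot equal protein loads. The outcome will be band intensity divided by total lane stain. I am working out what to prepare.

Ordinarily I'd follow the worksheet and trust the washes, but they can leave enough BSA to matter. Uneven carryover would depress each normalized value differently and might add a misleading band beside GLUT4. I would then be sizing the grant around variation I had introduced.

With immediate lysis, I can simply make up the enzyme solution and all washes without albumin. The reassurance that yield won't suffer rests on little evidence, and needle samples are small. I'll first try both formulations on surplus surgical fat, count the cells and blot for BSA.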